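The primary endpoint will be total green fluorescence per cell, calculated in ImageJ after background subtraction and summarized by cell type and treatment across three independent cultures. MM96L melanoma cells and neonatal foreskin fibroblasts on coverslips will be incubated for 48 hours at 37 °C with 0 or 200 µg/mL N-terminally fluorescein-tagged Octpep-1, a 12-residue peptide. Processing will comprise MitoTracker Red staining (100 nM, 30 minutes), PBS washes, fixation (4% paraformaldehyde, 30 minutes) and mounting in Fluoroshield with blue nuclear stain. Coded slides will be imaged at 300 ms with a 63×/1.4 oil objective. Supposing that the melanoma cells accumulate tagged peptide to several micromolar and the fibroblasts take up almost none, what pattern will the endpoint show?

Each treated group will be read against the 0 µg/mL group of the same cell type, with the three independent cultures as the replicates. Subtracting the background outside the cells leaves their own green autofluorescence, from flavins and aldehyde fixation, so even untreated cells will give values above zero.

To be mistaken for uptake, that autofluorescence would have to rival the fluorescein signal and also rise with treatment. As a rough estimate, cells fixed for 30 minutes in paraformaldehyde glow about as much as tens to a few hundred nanomolar fluorescein would. Several micromolar tagged peptide should therefore be around ten or more times brighter, and readily recorded in 300 ms with a 1.4 aperture objective. The untreated cells also receive the same fixation and exposure, so any native difference between melanoma cells and fibroblasts, including that due to cell size, will appear in their baselines. Autofluorescence thus sets a low, measured floor and cannot account for the expected increase.

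Total green fluorescence per cell will be high in MM96L cells given 200 µg/mL peptide, well above their untreated controls in each culture. Treated fibroblasts will lie at or just above their own baseline, and both untreated groups will be dim. This pattern will be read as preferential accumulation of tagged Octpep-1 by the melanoma cells.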